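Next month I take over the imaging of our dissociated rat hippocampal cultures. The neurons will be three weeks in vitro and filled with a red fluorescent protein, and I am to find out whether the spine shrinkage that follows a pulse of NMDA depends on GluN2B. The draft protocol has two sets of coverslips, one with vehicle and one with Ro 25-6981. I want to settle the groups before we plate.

Two groups would leave me unable to interpret a negative result. In acute hippocampal slices from juvenile mice, shrinkage needs GluN2B but goes ahead in Ro 25-6981, even when receptor current is halved. There it depends on agonist binding and the subunit's tail, without requiring ion flow, and the competitive antagonist conantokin-G removes most of it.

So I'll interleave vehicle, Ro 25-6981 and conantokin-G coverslips. My starting point is the slice recipe, with 2 µM conantokin-G from 40 minutes before recording to the end, baseline images, 20 µM NMDA for 3 minutes and an hour following the same spines.

Can I count on this working? The difference between the drugs is dependable for bath NMDA in slices from mice about 25–35 days old. It isn't established in cultures, so for my rat neurons the recipe is something to try, and the three-way comparison is the check. If only conantokin-G suppresses shrinkage, I'll know that the conclusion depends on the inhibitor, and I won't dismiss GluN2B. I'm plating enough for three groups.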